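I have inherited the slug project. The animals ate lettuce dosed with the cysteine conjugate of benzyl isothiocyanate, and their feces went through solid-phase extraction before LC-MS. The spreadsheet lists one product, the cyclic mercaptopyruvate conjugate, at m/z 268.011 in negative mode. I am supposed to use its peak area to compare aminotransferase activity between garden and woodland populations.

Those areas may not reflect transamination at all. A 4-amino analogue that still holds the cysteine nitrogen could have become this product on the cartridge. The precedent is just sulforaphane in one beetle, so I need to check slugs myself.

I'll inject fresh crude extract alongside undosed controls, look for an earlier peak at 267.027, and see whether cleanup shifts signal to 268.011. Then I'll feed the [¹³C₃,¹⁵N]cysteine conjugate. A four-dalton gain in the lighter compound would point toward amino group oxidation. Until then, I won't call these numbers aminotransferase activity.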